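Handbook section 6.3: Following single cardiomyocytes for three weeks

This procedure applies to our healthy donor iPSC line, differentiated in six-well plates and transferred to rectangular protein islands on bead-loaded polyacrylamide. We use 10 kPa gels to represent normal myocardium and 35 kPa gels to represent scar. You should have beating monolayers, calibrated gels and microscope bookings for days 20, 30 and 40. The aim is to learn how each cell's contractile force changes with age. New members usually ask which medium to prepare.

1. Keep the cells in lactate medium from purification through day 40, without a glucose recovery period. Standard glucose medium looks better at day 20 because the cells are larger and pull harder, but they subsequently weaken and die sooner, especially at 35 kPa. In lactate, expect modest gains on soft gels and a plateau on stiff ones.

2. Prepare glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mm-equivalent lactate, that is, 4 mM sodium DL-lactate. Apply it around day 12. The first four days or so deplete non-myocytes.

3. Replate around day 17 in this medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement, which help cells survive dissociation. Withdraw both after 24 hours, then feed every two days.

4. Set the starting count to the required final count divided by expected retention, because losses remain heavy. To finish with 30 cells at 10 kPa, mark about 90. Stiff gels need more, so get that figure from a pilot.

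5. Save stage positions and record on days 20, 30 and 40 at 1 Hz. Confirm that each cell follows the stimulus, since cells on stiff gels tend to beat ahead of it.

6. Divide every force by the same cell's day 20 force, and report retention beside it. Dropout of weak cells can otherwise resemble maturation. Use geometric means, as forces are roughly lognormal.

7. Verify the choice against glucose over the full period at both stiffnesses. Results differ between labs, the supporting evidence is limited to one healthy line, and a short pilot can favour the wrong medium. Repeat the check for disease lines, particularly mitochondrial ones, and pilot any fatty acid medium against lactate before adopting it.

If you need only one reading near day 20, glucose medium will do.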